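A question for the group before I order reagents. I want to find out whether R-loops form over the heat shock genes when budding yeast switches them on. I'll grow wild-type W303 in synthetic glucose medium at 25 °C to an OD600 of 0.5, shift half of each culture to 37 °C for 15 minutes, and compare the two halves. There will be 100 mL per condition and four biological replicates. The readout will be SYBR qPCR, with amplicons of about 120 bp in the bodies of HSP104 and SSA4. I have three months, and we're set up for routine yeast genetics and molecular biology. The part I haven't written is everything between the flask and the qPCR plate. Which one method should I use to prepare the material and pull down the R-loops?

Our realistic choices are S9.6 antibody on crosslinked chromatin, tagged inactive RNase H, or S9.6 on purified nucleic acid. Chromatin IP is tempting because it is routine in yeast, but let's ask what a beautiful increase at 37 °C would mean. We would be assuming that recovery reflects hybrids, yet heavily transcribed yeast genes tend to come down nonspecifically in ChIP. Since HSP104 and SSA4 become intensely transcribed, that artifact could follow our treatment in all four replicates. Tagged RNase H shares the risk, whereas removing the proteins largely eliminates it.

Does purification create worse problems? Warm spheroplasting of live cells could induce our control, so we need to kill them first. And what would a flat result mean? Either no hybrids formed, or they came apart in our tubes. RNase H treatment tests only the signal that survives, and a positive locus vouches only for its own hybrids, so neither would separate those readings. Sticky chromatin, by comparison, is an error we can measure.

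Logic cannot tell us whether such losses really occur. The limited experimental evidence so far indicates that unfixed S9.6 pulldowns can work at a constitutive gene yet show no induction at HSP104, while crosslinked RNase H1 does. Unstable hybrids are the likely explanation, and the same advantage at SSA4 is plausible but unproven.

So let's immunoprecipitate tagged RNase H1 from fixed cells. We'll use the active yeast enzyme with a FLAG tag, expressed from a tet-off promoter for 16 hours. Before pelleting, each half gets 1% formaldehyde for ten minutes at its culture temperature, which also stops our control from inducing during handling. Then we'll quench with glycine, bead-beat, sonicate, capture on anti-FLAG beads, wash, reverse the crosslinks and purify, reporting percent input.

To measure the stickiness, we'll treat an empty-vector strain identically, heat shock included. An induced increase well above that background will be our evidence for hybrids, bearing in mind that enzyme occupancy reports them indirectly.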